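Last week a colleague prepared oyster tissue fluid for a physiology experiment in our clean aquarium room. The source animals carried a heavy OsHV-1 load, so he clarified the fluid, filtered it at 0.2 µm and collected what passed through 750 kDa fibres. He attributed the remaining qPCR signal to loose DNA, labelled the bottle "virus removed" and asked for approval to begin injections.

Approval should wait, because this bottle could be as lethal as the starting fluid. Whatever size comparisons predict, such membranes can transmit roughly 5% of the virus, and a twentyfold reduction may leave an overwhelming dose.

He should reprocess at 500 kDa, calculate the residual dose as qPCR concentration times injection volume, and compare susceptible oysters given permeate, starting fluid or seawater under containment. Persistent infectivity calls for refiltration or tighter fibres. This check matters because 500 kDa is only lightly validated, and even full survival cannot establish that no virus remains.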